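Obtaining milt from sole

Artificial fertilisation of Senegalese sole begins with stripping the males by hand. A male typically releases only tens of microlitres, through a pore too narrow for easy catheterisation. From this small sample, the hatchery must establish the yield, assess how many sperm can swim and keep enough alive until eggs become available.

The decisive step is to place extender in the syringe beforehand. Urine is nearly inseparable from stripped sole milt, and the accompanying changes in osmolality and pH are thought to start the sperm's brief swimming period. Sorting fractions therefore wastes cells, while measuring before dilution allows damage to accumulate within minutes.

Charge a 1 mL syringe with modified Leibovitz extender equal to four times a cautious estimate of the yield, filling it to the tip. Massage the testes, press along the ducts and take each drop into the liquid at once, whether or not urine comes with it. Mix gently. The increase in volume is the milt yield. Add extender to reach a ratio of four to one or, if there is already too much, record the dilution factor as total volume divided by milt volume.

Store at 4°C, judge quality by motility in seawater and use the sample early. The known benefit concerns motility rather than fertility, and milt diluted just after collection can still fertilise well when fresh.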